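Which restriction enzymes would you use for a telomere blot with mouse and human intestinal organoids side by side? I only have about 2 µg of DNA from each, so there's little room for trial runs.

I'd use HinfI plus RsaI for both. They cut genomic DNA frequently while sparing telomeric repeats, and are well established in both species. MboI is a good alternative if you're matching earlier MboI data, but keep the enzymes identical across samples because they determine how much subtelomere remains.

The bigger risk is the gel, since human telomeres are usually 5–15 kb and common laboratory mouse strains often exceed 30 kb.

1. Quantify by Qubit and check 50–100 ng for integrity. Use wide-bore tips, as sheared DNA makes mouse telomeres look short, and be wary of spin-column preps.
2. Rehearse the whole blot with spare mouse tissue and human cell line DNA, which costs you no organoid material.
3. Digest about 0.9 µg with 10 units of each enzyme overnight at 37°C, keeping the rest for a repeat. If that amount was faint in rehearsal, use 1.5 µg for the human samples, which give less signal.
4. Load the digests directly, avoiding cleanup losses, on a 1% pulsed-field gel in 0.5× TBE. Start at 6 V/cm and 14°C with 1–6 second switching for 12–14 hours, and markers spanning roughly 2–200 kb.
5. Leave an empty lane between species and take several exposures so the mouse signal doesn't swamp the human.

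Even with identical enzymes, mouse fragments can retain roughly 10 kb of subtelomere versus a few kb in humans, so subtract each species' offset before comparing repeat lengths. To estimate it for your strain and digest, run equal amounts of spare DNAs with widely differing telomere lengths, plot mean fragment length against total signal, and extrapolate to zero signal.

Without pulsed-field equipment, run the human samples on ordinary 0.7% agarose and save the mouse DNA until you can borrow a unit.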